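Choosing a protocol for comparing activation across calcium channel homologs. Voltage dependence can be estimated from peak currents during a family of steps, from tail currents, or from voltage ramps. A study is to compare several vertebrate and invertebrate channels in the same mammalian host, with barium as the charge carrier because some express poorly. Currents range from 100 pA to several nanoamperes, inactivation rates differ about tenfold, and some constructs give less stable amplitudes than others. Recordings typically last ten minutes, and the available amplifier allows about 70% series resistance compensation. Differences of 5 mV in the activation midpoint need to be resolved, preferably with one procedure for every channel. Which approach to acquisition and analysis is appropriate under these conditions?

I would use peak currents from short voltage steps for every channel, with interleaved reference pulses. Fast tails are hard to clamp at 70% compensation, and ramps are biased by differing inactivation.

1. Keep barium (about 10 mM), temperature and auxiliary subunits consistent. Correct junction potentials and start at a fixed time, about three minutes after break-in.
2. From -100 mV, step in 5 mV increments through activation and 10 mV increments beyond it, in shuffled order, every 10 seconds. End steps shortly after the peak, typically at 20 to 50 ms (longer for slow channels), and check that recovery is complete.
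3. Insert a reference every three or four steps and normalize to its interpolated amplitude. For unstable constructs, bracket every step and use fewer voltages.
4. Keep residual voltage error below about 2 mV. At 5 megohms and 70% compensation, that limits currents to about 1.3 nA, so transfer less DNA for strong expressers.
5. Fit each leak-subtracted I-V with a Boltzmann multiplied by a driving-force term, excluding points near reversal. Check that midpoints do not correlate with amplitude.
6. Aim for 10 to 15 cells per construct across three transfections, sufficient for 5 mV if the standard deviation is 3 to 4 mV.

Instability usually reflects rundown or incomplete recovery. Rarely, as with Trichoplax CaV2, currents are stable in calcium but shrink with each pulse in barium despite longer rests. For that pattern, try 50 ms at -200 mV immediately before each step, watching the leak. If it stops the decay, use it for every construct.

Tails are a useful cross-check when reversal is poorly defined and deactivation is slow enough to resolve. Reserve ramps for constructs that tolerate only a few pulses, running a stable channel identically for comparison.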